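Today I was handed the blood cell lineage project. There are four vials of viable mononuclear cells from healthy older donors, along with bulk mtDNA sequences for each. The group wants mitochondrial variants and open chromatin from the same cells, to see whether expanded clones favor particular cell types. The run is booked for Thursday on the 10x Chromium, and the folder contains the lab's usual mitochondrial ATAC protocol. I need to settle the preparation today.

The protocol calls for formaldehyde, so I should recall when that causes trouble. It recovers mtDNA poorly when carried over to DNBelab C4, perhaps because crosslinks get in the polymerase's way after encapsulation. On that instrument I would switch to cold methanol. But Thursday's run is on the Chromium, the platform for which the formaldehyde preparation was developed. Methanol's advantage on C4 does not establish any advantage here. I will follow the usual procedure.

1. I will thaw and wash the cells and check viability. They must stay whole, since isolating nuclei would lose most of the mtDNA.
2. I will fix in 1% formaldehyde in PBS for 10 minutes at room temperature, quench with glycine at a final 0.125 M, and wash twice in cold PBS.
3. I will permeabilize for 3 minutes on ice in 10 mM Tris-HCl pH 7.4, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Leaving out Tween-20 and digitonin helps retain mtDNA.
4. I will wash in the same buffer without NP-40, resuspend in diluted 10x nuclei buffer, count, and then tagment and load according to the kit instructions.
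5. I will map a shallow first round of reads to a reference whose nuclear mtDNA copies are masked, then look at mitochondrial fraction, duplication and transcription start site enrichment.
6. I will set mapped pairs per cell to target depth × 16,569 / (mtDNA fraction × usable bases per pair × nonduplicate fraction), checking that each cell also gets several thousand unique nuclear fragments.

After that I can call variants, use the bulk sequences to set aside each donor's homoplasmic differences, and compare cell types across clones. Very rare calls will still need a sensitive independent assay. The protocol needs no changes, so I will get the reagents ready.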